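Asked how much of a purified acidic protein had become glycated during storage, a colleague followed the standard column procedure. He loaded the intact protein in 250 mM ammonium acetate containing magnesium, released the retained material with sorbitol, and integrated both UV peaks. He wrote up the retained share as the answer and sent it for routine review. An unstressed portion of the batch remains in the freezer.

Signed off now, this figure could count sugar-free protein as glycated, because both concentrated ammonium acetate and magnesium can encourage nonspecific adsorption to boronate. He should thaw the unstressed portion and repeat both samples in just 100 mM ammonium acetate, pH 8.6. The right salt level is the one giving the smallest control peak that still permits repeatable runs. He should allow roughly 400 mM sorbitol for full recovery and report both retained shares. Most glycated protein should still bind, but evidence across proteins is thin, so he should examine the flow-through for +162 Da glucose adducts.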